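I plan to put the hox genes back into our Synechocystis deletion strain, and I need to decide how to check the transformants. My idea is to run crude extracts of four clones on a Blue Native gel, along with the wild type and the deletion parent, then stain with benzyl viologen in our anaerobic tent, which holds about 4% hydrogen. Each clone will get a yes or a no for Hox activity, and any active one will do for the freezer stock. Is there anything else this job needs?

The step that matters most is running the deletion parent on the same gel as the clones. A stained band that is present in a clone and missing from that parent is real Hox activity, and that is the whole of what I want to know.

I do remember that tent gas can give an incomplete picture. In anoxic Synechocystis extracts, a strong band around 210 kDa shows up under pure hydrogen and fails to show with benzyl viologen at 3.6%, probably for want of hydrogen. If I were listing the complexes in each clone, or claiming that one failed to assemble, I would have to stain under 100% H2 and compare a matched piece in the tent.

But my clones only get a yes or a no. The other two prominent bands, at about 165 and 140 kDa, do stain in chamber gas when the extract has been kept anoxic. Either is enough for a yes, whatever the reason for the larger band's behavior.

So this is my procedure:

1. I will break the cells and clear the extracts without letting air in, since I am counting on the bands that anoxic extracts give.
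2. I will load equal protein from the four clones, the wild type and the deletion parent.
3. I will run the Blue Native gel anoxically with 1 mM DTT.
4. I will stain it in the tent with 1 mM benzyl viologen until the wild-type bands are clear, which tells me that the stain is working.
5. I will photograph it and score a clone as active if it has a band that the deletion parent lacks.

My notebook entry will say "Hox activity restored" for those clones. I am staining in the tent as planned and freezing the first clear positive.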